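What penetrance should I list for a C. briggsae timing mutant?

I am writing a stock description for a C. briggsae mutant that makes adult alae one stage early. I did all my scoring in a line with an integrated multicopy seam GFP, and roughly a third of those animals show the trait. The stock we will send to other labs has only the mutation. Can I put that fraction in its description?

Score the stock you will send. In C. elegans lin-42 nulls, some multicopy hypodermal reporters nearly eliminate early alae while another leaves them intact, so expression pattern cannot tell you which markers are harmless. Whether this happens in your species or mutant is unestablished. To check, raise both lines in parallel without starvation and classify alae by DIC as absent, partial or complete at the same verified molt. Compare any-alae and complete-alae fractions using Fisher's exact test. Report the unmarked values, scoring about 100 animals for a margin of roughly ten percentage points.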